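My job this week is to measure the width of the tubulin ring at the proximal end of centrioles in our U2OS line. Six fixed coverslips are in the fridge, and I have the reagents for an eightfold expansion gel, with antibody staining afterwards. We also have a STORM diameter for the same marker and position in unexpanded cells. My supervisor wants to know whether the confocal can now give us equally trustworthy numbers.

My habit would be to anchor for an hour or more and divide the ring width by the gel factor. With methacrolein, that would mislead me. Prolonged treatment probably overfixes the centriole, and after a few hours it expands only about fivefold inside an eightfold gel. Even 20 minutes takes roughly 15% off the width.

I will therefore give the coverslips 8 minutes in 0.1% (v/v) methacrolein at 37 °C, inside the 7–10 minute optimum, with PBS ready for three 5-minute washes. Gelation comes afterwards, since combining the steps can leave tubulin staining broken.

Once the gels are denatured, stained and re-expanded, I will measure about 20 end-on proximal rings and divide their mean by our STORM diameter. That quotient should match the swelling of the gel itself. The window has little evidence behind it, so a mismatch means trying 3, 7, 10 and 20 minutes before touching denaturation. I will pick whichever time brings the two factors together, regardless of which gives the widest ring.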